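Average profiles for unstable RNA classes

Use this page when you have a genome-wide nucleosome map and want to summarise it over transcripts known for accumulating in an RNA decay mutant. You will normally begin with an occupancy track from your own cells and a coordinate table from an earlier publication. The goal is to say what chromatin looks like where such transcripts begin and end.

1. Find out how the table was made. If it rests on sensitive data comparable to yours, average it directly. Otherwise continue, because a few wrongly included entries can dominate a feature of the mean.

2. Measure the defining response again with replicated, stranded RNA-seq of mutant and parent. Match your strain and conditions, since the response may depend on both.

3. Average the replicate coverage after scaling to ten million mapped reads. Pass entries whose per-nucleotide (mutant + 1)/(parent + 1) holds at approximately two or more. Try adjacent thresholds, as this one is a convention.

4. Record poorly covered entries as undecided and well-covered failures as doubtful. Failure does not prove stability, because another nuclease may act.

5. Graph passing, non-passing and combined entries separately in unscaled 500 bp windows around both ends, with coding and stable noncoding controls. Pooling would conceal where a feature originates.

6. Characterise the class from passing entries, after checking boundaries, neighbours and nuclease bias. Evidence on how often lists mislead is limited, so let your own split curves decide.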